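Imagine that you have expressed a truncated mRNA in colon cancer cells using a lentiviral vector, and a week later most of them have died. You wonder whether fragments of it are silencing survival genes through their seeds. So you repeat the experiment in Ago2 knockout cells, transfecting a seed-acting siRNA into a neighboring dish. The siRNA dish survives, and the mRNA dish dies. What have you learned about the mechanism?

You have learned that this mRNA does not need Ago2 in these cells. RNA interference is still on the table. Notice that one RNA arrived as a single dose, while the other was made inside the cell for days. Removing Ago2 can stop the first kind and spare the second, even when both act through seeds. Perhaps steady production helps load the other Argonautes, though that is unproven.

So make your control travel the same road. Express at least two known seed-acting shRNAs and a scrambled one, with comparable vectors, selection and timing. Check expression, and score each against its negative control in the same genotype.

Now look at those shRNA dishes. Does the knockout save them while the mRNA still kills? Only then does the missing rescue argue against RNAi. Do they die too? Then remove more Argonautes, measure Ago4, and ask again.

Different labs have had different outcomes here, so compare both delivery routes in whichever line you use.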